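Two peptides can weigh exactly the same while differing in a few residues. When software identifies them from mass spectra, a wrong variant in its database can beat the true sequence to a spectrum. Adding doubtful candidates can therefore reduce the number of correct identifications.

Engineers who anchor enzymes on yeast fat droplets meet a comparable limit. Two enzymes that each help when anchored alone can yield less together, probably because surface is scarce. The mechanisms differ, but in both cases newcomers claim places that others need.

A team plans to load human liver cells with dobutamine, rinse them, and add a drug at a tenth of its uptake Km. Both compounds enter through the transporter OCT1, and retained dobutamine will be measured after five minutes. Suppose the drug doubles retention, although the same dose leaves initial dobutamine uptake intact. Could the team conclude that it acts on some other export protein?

The two compounds share a doorway, and wherever access is limited, one user can hold up another. OCT1 is the contested spectrum or surface here, with one complication: it has two sides. An entry test says little about crowding at the exit, so the team might chase a second protein needlessly.

In cells engineered to make abundant OCT1, adding the substrate sumatriptan slows dobutamine's departure, roughly doubling what remains within two minutes. It does so well below its uptake Km, perhaps by accumulating inside. Low outside occupancy and unchanged uptake therefore cannot clear OCT1, although liver cells may show a smaller effect. The team should repeat the washout in OCT1-expressing and empty-vector cells, with and without drug, at 2, 5 and 10 minutes. Extra retention confined to the OCT1 cells would implicate the shared transporter.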